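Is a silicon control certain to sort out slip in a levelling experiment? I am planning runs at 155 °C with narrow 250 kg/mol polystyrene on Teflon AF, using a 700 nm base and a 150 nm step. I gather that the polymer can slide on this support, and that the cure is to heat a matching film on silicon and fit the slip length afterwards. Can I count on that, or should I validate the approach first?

These profiles form as surface tension drives melt from the thick side to the thin side, with viscosity resisting and wall slip adding to the flow. The height h follows

∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³],

where v is surface tension over viscosity and b is the slip length. Raising either speeds things up, so one sample cannot reliably give both.

Yes, you can count on the control. The method holds for narrow polystyrene of 8–373 kg/mol on Teflon AF at 120–160 °C, in slow levelling at shear rates around 10⁻⁶–10⁻⁵ s⁻¹. Heat both films together, get v from uncoated silicon with b = 0, then freeze v and the measured thicknesses while fitting b. Expect roughly 350 nm. That plateau is probably due to a few chains staying adsorbed, but the fit does not depend on this explanation.

The equation assumes b is far below h, although allowing for intermediate slip adds only about 30% to b at worst. Go ahead, and report b once your late profiles collapse against x/t^(1/4).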